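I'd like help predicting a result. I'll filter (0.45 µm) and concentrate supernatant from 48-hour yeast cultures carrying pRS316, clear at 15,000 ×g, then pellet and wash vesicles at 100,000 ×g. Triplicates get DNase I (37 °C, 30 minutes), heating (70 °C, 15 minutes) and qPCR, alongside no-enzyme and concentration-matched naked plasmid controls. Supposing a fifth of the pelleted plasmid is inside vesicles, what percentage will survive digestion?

Expect roughly 20% to survive, relative to the no-enzyme control. That is a delay of about 2.3 qPCR cycles, while the naked plasmid should fall to around 1% or less.

DNase I cannot cross an intact membrane, so it removes free and surface-bound plasmid and leaves the enclosed fifth. Heating then inactivates the enzyme, and the protected DNA becomes available as vesicles break during heating and PCR denaturation. The no-enzyme sample comes from the same pellet, so preparation losses cancel out of the ratio.

Could aggregates or debris from lysed cells shield enough external plasmid to inflate that figure? To lift survival from 20% to 30%, they would have to protect an eighth of the external target throughout the digestion. That is unlikely here. Filtration and the 15,000 ×g spin remove the cells and large fragments best able to bury DNA, and the wash reduces loosely associated material. Small protein complexes can still pellet, but bound protein generally slows DNase I without excluding it as a membrane does. With ample enzyme for 30 minutes, most of that DNA should be cut within the amplicon, leaving a small contribution.

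Ordinary qPCR scatter of about 0.3 cycles would move a true 20% to between roughly 16% and 25%, so that is a reasonable range to expect across your triplicates.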